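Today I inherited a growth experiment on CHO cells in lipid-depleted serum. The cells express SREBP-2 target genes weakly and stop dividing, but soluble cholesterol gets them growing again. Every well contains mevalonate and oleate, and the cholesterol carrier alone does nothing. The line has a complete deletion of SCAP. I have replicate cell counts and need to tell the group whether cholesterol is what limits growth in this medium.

The usual reading is that rescue shows shortage, which can fail when cholesterol also removes the block. With 25-hydroxycholesterol as the inhibitor, added cholesterol can revive SREBP-2 target expression, leaving the reason for recovery unclear. Here, though, the block is a SCAP deletion. There is no oxysterol to counteract, and cholesterol cannot replace the missing protein that SREBP-2 needs for activation. I will compare growth with cholesterol against carrier within each replicate, as normal, and report that cholesterol limits this line's growth in this medium.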